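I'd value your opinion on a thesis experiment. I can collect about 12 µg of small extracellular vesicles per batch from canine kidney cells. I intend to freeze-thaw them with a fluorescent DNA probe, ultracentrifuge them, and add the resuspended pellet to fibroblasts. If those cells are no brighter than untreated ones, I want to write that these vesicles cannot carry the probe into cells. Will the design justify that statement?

No, because a negative could come from your cleanup. Similarly small HepG2 preps lose nearly all their bead-captured oligo signal in one post-loading ultracentrifugation. For canine vesicles that is a risk, which you can check by comparing spun and unspun portions on capture beads, with a probe-only control.

Until you know that the signal survives, put the complete freeze-thaw mixture on the fibroblasts. Dose parallel wells with probe alone at the same final concentration, then wash, fix and measure both. Base your thesis statement on whether the vesicles add anything above free probe.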